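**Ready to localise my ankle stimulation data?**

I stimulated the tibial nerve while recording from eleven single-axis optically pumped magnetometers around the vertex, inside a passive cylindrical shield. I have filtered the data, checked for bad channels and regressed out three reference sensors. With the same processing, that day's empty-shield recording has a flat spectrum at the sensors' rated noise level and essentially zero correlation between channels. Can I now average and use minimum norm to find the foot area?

**Best answer**

Yes. Arrays like yours run into trouble when strong, nearly uniform interference survives regression and appears across channels together. Homogeneous field correction can then improve the signal-to-noise ratio despite costing around half the amplitude. Your empty-shield channels are uncorrelated and at their rated noise level, so that shared interference is absent and the sacrifice is unnecessary.

Epoch, estimate the baseline covariance, average, and invert with your ordinary lead field. Then check that the maximum lies near the medial sensorimotor cortex, somewhere your array has good sensitivity.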